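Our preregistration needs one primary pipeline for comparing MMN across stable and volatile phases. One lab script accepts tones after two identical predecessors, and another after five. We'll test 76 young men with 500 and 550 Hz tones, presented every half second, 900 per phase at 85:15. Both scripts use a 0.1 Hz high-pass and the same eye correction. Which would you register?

**Best answer:** You're deciding how choosy to be with data destined for an interaction test. Being choosy is cheap when the signal is large. It gets expensive when you subtract one effect from another, because little signal remains and every thinly populated cell adds uncertainty.

The attraction of five repeats is a firmly established prediction. The price is having only about 60 trials per cell, with the drift that your filter leaves behind. Your MMN would look excellent, which would make it all the easier to believe a false negative for the phase comparison. More aggressive drift correction can recover the interaction, but strong high-pass filtering may distort components and shift where effects appear.

Register the two-tone script. In lightly filtered EEG it is the more dependable of the two for detecting larger stable-phase mismatch, and it gives you about 115 deviants per phase. Verify that it applies the same minimum in every phase and takes each run's third tone as the standard. Specify a search that includes central sites around or slightly before 200 ms. List the five-tone script as a sensitivity analysis, and state that you'll compare effect sizes and intervals, so that losing significance under five won't by itself overturn the result under two.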